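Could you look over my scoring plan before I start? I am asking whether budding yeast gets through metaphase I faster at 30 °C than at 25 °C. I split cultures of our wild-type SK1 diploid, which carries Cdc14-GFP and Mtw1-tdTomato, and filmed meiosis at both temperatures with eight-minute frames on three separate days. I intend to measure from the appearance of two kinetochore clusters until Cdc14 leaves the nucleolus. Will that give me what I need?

Yes, go ahead with that plan. The known trouble with this readout arises in mad1Δ and mad2Δ meiosis, where Cdc14 frequently escapes the nucleolus before the kinetochores form two clusters. In those mutants it can call anaphase too early, and bulk Rec8 loss is the better endpoint. You are using a wild-type diploid in both conditions, and in wild type release reliably follows splitting. Your present markers will do the job.

Here is how I would work through the movies.

1. Hide the temperature labels from whoever does the scoring. Write down one definition of release, such as the first frame in which the compact nucleolar GFP signal clearly disperses.
2. Follow each cell from prophase, and note when its scattered kinetochores come together. This is prophase exit, t0.
3. Note when the single Mtw1 cluster becomes two. This is entry into metaphase I, t1.
4. Note when Cdc14 meets your definition of release. This is anaphase I onset, t2. Take the first release, since another comes in meiosis II.
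5. Subtract t1 from t2 to obtain your main measurement. Also list t1 − t0 and t2 − t0, which will show whether temperature affects the approach to metaphase as well.
6. Keep a count of cells that drift out of focus or have not divided by the last frame. If one condition is slower, silently dropping its unfinished cells would make it look faster than it is.
7. Show the single-cell values, calculate a median for each temperature on each day, and compare the medians within days, because each pair came from one culture.

Your frames place each event to within eight minutes, so do not make much of a one-frame difference between individual cells. A consistently shorter interval at 30 °C can be read as a shorter metaphase I.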